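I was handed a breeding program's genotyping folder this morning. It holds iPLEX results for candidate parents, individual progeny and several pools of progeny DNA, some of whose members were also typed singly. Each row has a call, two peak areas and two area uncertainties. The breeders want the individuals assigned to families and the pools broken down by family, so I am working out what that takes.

My instinct is to take a ratio of the areas and save the uncertainties for filtering. But an allele that isn't there often gets a little area anyway, probably from baseline noise. That pulls homozygotes toward the middle, especially in weak reactions. The uncertainty therefore belongs in the calculation itself: x = area_A − uncertainty_A, and y = area_B − uncertainty_B. A false peak can lose most of its area this way, whereas a heterozygote's two substantial peaks keep nearly the same balance.

I'll mark anything with x + y below about 3 as missing, tuning that limit on the uncalled assays and keeping those with decent signal. Leftover negatives become zero. My B proportion is then p = atan2(y, x)/(π/2), in radians, though I have no proof that an angle beats a simple ratio.

Next I need each genotype's mean and standard deviation of p, per SNP, from all called individuals. Evaluating the three normal densities at an individual's p and dividing by their sum gives its genotype probabilities for parentage.

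What about pools? Correcting heterozygote imbalance alone assumes that homozygotes land on 0 and 1. If BB sits near 0.75, I would report A alleles in a pool that has none. So I'll map the AA, AB and BB means to 0, 0.5 and 1, interpolate linearly, and clamp at the ends.

Contributions come from nonnegative least squares of pool frequencies on parental mean frequencies, rescaled to sum to one. Well-separated clusters deserve more trust, so each SNP's weight is the squared Welch t between the clusters flanking the pool.

Subtraction has only cluster plots behind it, and a clean panel may gain little. I'll plot sqrt(x² + y²) against p both ways, then compare pools with their typed members in case I have erased faint rare alleles. I'll also repeat parentage with 1% genotype error, since tight clusters let one conflicting SNP overturn a family. Neither error model is known to be better, but if heterozygotes sometimes lose a peak, I'll allow for error.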